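It is tempting to read more MPP8 protein on DNA as more HUSH, the silencing complex that contains it. But MPP8 also binds with other partners, and its signal can climb at sites that HUSH is leaving.

Stool sequencing has a similar trap. In short bowel syndrome, several genes for a bile acid conversion appear even where its products are scarce, probably because unrelated bacteria carry similar genes. Both indicators have more sources than their names suggest.

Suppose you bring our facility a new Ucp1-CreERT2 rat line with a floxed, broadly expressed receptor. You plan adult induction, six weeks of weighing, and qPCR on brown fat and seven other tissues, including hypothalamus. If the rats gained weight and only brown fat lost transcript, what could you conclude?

You would be treating one promoter as proof of one cell type. Wherever such an indicator has unexamined sources, the expected source gets all the credit. Brown fat stands where HUSH does, and could be blamed for weight gain arising elsewhere. You could conclude only that loss was undetectable in seven other tissues.

Mouse Ucp1-CreERT2 can recombine in a few choroid plexus cells while hypothalamic mRNA stays normal. For rats, that is only a suspicion. Because your extra sources are unknown, we advise surveying a fluorescent reporter cross, induced identically, before choosing PCR tissues. Include intact choroid plexus, and test your allele at every labelled site. Until then, list the tissues tested and name the mouse exception.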